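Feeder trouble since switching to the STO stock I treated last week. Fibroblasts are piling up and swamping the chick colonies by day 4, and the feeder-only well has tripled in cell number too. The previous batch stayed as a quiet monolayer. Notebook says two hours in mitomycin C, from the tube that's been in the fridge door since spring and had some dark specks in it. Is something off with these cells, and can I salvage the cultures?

Your STO cells are probably fine, but the mitomycin C has almost certainly lost strength, so they were never arrested. Tripling in the feeder-only well shows that they are dividing, and dark specks suggest that the drug has precipitated. In solution it is only dependable for a week or two in the fridge, protected from light. Put that tube in cytotoxic waste and discard the treated batch, including any frozen vials.

Dissolve a fresh vial at 0.5 mg/mL, check that it is completely clear of particles, and treat subconfluent STO at 10 µg/mL for two to three hours. Wash three times before harvesting. Keep a feeder-only well and count it on days 1 and 4, when numbers should be about level. If they still rise, check your dilution and treat for three hours at lower density, then go back to an earlier STO vial or use irradiated feeders.

The chick cultures are worth rescuing, but move them in the next day or so. Use leftover feeders from the good batch if you have any, or treat cells today and use them tomorrow without waiting for the count. Pick the most compact colonies by hand, taking as little surrounding monolayer as possible, and break them into small clumps. If they are too buried to pick, dissociate gently and let the suspension settle on gelatin for 20 to 30 minutes. Fibroblasts attach first, so transfer what is still floating. Don't put mitomycin on the mixed cultures, as it will arrest the chick cells too.

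STO is immortal, so even a few carried-over cells can take over again. Expect to pick for two or three passages, and check with a mouse-specific PCR on a feeder-free sample before banking anything precious. If these cultures are easily replaced, starting again from eggs will be quicker and cleaner.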